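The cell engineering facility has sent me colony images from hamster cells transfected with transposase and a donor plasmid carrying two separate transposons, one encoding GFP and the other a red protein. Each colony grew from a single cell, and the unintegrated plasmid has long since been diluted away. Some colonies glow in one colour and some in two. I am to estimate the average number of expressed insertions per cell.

Most people would take the two-colour fraction f and compute 4 artanh(f). I won't rely on that, because transposons sharing a donor can still establish unequally, which depletes two-colour colonies and pulls the estimate down. Strong skew could halve it.

Instead, I'll count green-only (G), red-only (R) and two-colour (B) colonies per transfection. Assuming independent Poisson insertions, green averages ln(1 + B/R) and red averages ln(1 + B/G). I'll report their sum, λ, with each colour's share of it, and λ/(1 − exp(−λ)) as the mean among fluorescent clones.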